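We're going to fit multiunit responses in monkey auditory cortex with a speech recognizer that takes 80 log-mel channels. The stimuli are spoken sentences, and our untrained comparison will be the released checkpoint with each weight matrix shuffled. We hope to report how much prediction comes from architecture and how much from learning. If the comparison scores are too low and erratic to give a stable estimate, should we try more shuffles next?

Consider first what all those shuffles would have in common: their values were produced by training. A control that retains part of a treatment can differ systematically from the untreated state, and averaging won't remove that difference. Training typically enlarges weights, and large weights stripped of their arrangement probably pin units at their limits, where they convey little about the stimulus.

Your shuffled recognizer could thus lose acoustic information that a newly built one would preserve. More shuffles would give you an increasingly precise underestimate of what the architecture can do, with the whole shortfall attributed to learning.

Spend the computation on several default initializations instead. Construct the recognizer without loading the checkpoint's weights or normalization statistics, and leave the log-mel preprocessing alone. Next, predict the responses straight from those 80 channels with identical regression and lags. The first untrained layers should come close to this score. If they are far below it, search for saturated or silent units before proceeding.

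Report trained minus re-initialized as the contribution of learning, beside a strong spectrogram baseline chosen on validation data. If you keep the shuffled results, list re-initialized minus shuffled separately, as the effect of the choice of control.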